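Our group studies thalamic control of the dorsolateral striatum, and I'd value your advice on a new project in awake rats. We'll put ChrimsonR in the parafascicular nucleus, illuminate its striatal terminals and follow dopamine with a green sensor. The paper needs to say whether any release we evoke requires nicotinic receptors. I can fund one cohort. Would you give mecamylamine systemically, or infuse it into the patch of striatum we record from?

Infuse it where you record, with saline infusions in the same rats as your control. A negative result from injection could use up your cohort without answering the question.

The warning comes from frontal terminals in the dorsomedial striatum of awake mice. There, an intraperitoneal dose of 10 mg/kg spares optogenetically evoked dopamine while cutting visually evoked dopamine by over half. Local infusion removes around 60% of the optogenetic response, so the injection probably overlooks a nicotinic contribution. With your different species, input and region, that is a risk to test for, and the mouse settings below are a starting point.

1. Fit each rat with an optofluid cannula, so that light delivery, recording and infusion share one site.
2. Collect a 7.5-minute baseline, stimulating twice a minute. Give one, three or ten 10 ms pulses of 625 nm light at 5.5 mW, running the trains at 20 Hz.
3. Begin pumping 2 µg/µL mecamylamine at 0.06 µL/min. After roughly 10 minutes of flow, repeat the recording.
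4. On a different day, give each animal saline with the same rate, timing and handling.
5. Calculate the retest amplitude as a fraction of baseline for every pulse number, and compare treatments within animals.
6. If mecamylamine lowers the signal, try a session with DHβE, which is chemically unrelated. A loss beyond saline with both supports a nicotinic component, whereas a loss with mecamylamine alone could be off target.
7. If the signal holds, check delivery against a visually evoked dopamine response, provided your site has one. A smaller visual response shows that drug reached the tissue, although it does not prove a complete block.

Run the procedure as a whole before changing individual settings, and put the budget into combined cannulas for the entire cohort.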